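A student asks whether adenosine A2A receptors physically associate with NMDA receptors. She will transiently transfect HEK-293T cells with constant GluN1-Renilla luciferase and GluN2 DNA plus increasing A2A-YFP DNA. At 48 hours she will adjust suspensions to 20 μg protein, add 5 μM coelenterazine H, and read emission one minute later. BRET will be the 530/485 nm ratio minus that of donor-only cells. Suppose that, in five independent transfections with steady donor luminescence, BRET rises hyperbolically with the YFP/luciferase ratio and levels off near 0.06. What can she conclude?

I'll start with the light, which comes from luciferase on GluN1 oxidising coelenterazine H. Some donor emission spills into the 530 nm channel, but subtracting the donor-only ratio removes that. Substrate decay and differences in cell number affect both channels together, and there is no excitation lamp to light up YFP directly. The remaining signal should therefore be energy transfer, which requires the tags to be within roughly 10 nm.

Could that proximity be mere crowding? Random encounters in a membrane generally give BRET that rises about linearly with acceptor density over ordinary expression levels. They could mimic a plateau if donor expression fell as more A2A DNA was added, stretching the YFP/luciferase axis, but her donor luminescence is steady. Plotting against measured YFP also accounts for any ceiling on its expression. Very heavy expression can bend a bystander curve, but saturable association is the likelier explanation here. A plateau of 0.06 is a credible size, since it depends on tag distance and orientation as well as on how many donors have partners.

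Next I ask where the donor ends up. Some GluN1 will assemble with GluN2 and reach the surface, while some stays in the endoplasmic reticulum. The substrate enters cells, so she reads both pools. Donors without a partner just dilute the signal, and internal complexes contribute to it. That limits what she can say about location and subunit composition, but it doesn't undo the evidence for association.

I think she can conclude that A2A receptors associate closely and saturably with GluN1-containing complexes in living HEK-293T cells, as expected for A2A–NMDA receptor heteromers. An unrelated membrane protein tagged with YFP, titrated over the same range, would strengthen the case for specificity. The curve doesn't distinguish direct contact from a shared scaffold, or establish that the complexes occur in neurons.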